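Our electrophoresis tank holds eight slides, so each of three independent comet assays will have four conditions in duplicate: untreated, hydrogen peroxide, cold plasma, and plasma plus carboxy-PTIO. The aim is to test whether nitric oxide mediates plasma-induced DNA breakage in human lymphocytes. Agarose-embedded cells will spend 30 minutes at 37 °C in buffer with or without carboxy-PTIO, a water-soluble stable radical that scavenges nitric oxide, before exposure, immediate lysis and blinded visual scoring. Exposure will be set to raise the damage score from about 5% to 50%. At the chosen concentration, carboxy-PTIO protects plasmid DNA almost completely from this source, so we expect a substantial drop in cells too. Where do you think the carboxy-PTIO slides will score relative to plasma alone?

The plasmid result makes a drop tempting, so let's see how much of it carries over. There, the scavenger shares a solution with naked DNA and meets the plasma's products directly. Here it could still intercept nitric oxide in the gel, but it's charged, so access to the nucleus is uncertain, and cells can reduce it to an inactive form. It also converts nitric oxide into nitrogen dioxide, which is itself damaging. All of that could weaken protection.

Would the scoring hide a real drop? Going from 5% to 50% leaves room in both directions, blinding handles bias, and immediate lysis leaves little time for repair. That part looks fine.

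But those slides differ in another way before the plasma is even on. Their cells have spent half an hour at 37 °C with a redox-active radical. A plasmid has no metabolism to disturb, whereas a lymphocyte can spend its antioxidants reducing that radical, suffer oxidative stress, and cut its own DNA while repairing the damage, though results with carboxy-PTIO are mixed, and in some cells and assays it appears harmless or even protective. The comet assay would count those breaks along with the plasma's, and the plasmid result says nothing about whether this concentration is harmless to cells.

Could we tell from your four conditions? None has carboxy-PTIO alone. If it prevented 25 points of plasma damage and added 25 of its own, you'd see 50% and might wrongly dismiss nitric oxide.

So my expectation is that those slides will score about as high as plasma alone, or higher, though the compound's own effect is unmeasured. I'd keep one peroxide slide and one untreated slide per run, and give the two freed places to carboxy-PTIO without plasma, incubated identically. Then judge protection by comparing how much damage plasma adds over each matching baseline.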